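**Treatments that change the label**

A treatment that alters a label's output will seem to alter whatever the label reports.

Porous silica particles tagged with fluorescein become much dimmer when coated with the polymer PEG-PEI, possibly because it traps protons around the dye. Anyone estimating particle amounts from brightness will underestimate the coated ones. The general weakness is the assumption that a label performs equally well after every treatment.

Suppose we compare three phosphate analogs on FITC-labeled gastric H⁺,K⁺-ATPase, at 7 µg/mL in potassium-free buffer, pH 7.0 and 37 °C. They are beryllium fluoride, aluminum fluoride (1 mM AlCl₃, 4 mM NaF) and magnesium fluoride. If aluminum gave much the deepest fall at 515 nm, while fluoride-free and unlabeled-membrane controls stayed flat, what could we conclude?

Here too, brightness is compared across chemical surroundings that could change it directly. Aluminum fluoride corresponds to the coating, and conformation to particle amount, although the chemistry may differ. Extra dimming would suggest an unusually wide separation of the pump's domains.

No such conclusion would follow. This aluminum mixture causes large, apparently nonspecific FITC quenching, possibly by reacting with the dye. Flat controls offer no reassurance, since neither holds dye and complex together. Particles can be dissolved to equalize the dye's surroundings, but that would destroy a conformation, so proceed as follows.

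1. Exclude aluminum fluoride from fluorescence comparisons. Study its state by structural methods or radiolabeled antagonist binding.
2. Form the true phosphoenzyme, E2P, with 5 mM MgCl₂ and 5 mM phosphate. Expect about +8%.
3. In separate cuvettes, use 1 mM BeSO₄ with 4 mM NaF (about +7%), and 5 mM MgCl₂ with 10 mM NaF (about −8%).
4. Correct the plateaus for dilution and drift, and compare both with E2P.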